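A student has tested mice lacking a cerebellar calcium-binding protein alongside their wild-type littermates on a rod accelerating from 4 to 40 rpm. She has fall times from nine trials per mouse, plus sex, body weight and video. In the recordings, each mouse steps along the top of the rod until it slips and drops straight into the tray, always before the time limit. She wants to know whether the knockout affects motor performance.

**1. When can a fall time mix two different abilities?**

This happens when mice stop keeping pace but hang on and revolve with the rod. A genotype that clings less then falls earlier and may be called uncoordinated, while stopping the clock at the first revolution can hide the difference altogether. Such trials need the first rotation time, the fall time and a rotation count.

**2. Does this student need those extra measures?**

She does not. Her mice step until they slip and then drop directly, so no trial contains a passive rotation. Walking time equals fall time, and the time left over is zero in both genotypes. Splitting the trials would reproduce the numbers she already has.

**3. How should she analyze and interpret her data?**

She should compare latency to fall by genotype and sex, treating trials as repeated measures and checking body weight as usual. She should report the genotype difference with its confidence interval. Shorter latencies would mean that knockouts lose pace sooner, which is consistent with impaired coordination. Improvement over the nine trials addresses the separate question of learning.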